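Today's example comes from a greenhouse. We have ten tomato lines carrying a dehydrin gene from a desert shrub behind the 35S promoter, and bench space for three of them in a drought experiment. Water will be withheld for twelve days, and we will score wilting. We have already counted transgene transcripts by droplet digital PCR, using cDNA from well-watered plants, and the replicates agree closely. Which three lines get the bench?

You will be tempted to take the three highest counts. But those counts describe watered plants. Drought can change promoter activity and RNA stability, even with 35S, and if the message disappears as the soil dries, a protective gene will look useless.

So run a small pilot. Grow every line and wild type, watered and droughted, with at least three independent pools each. Match the real experiment's plant age, severity and scoring time. Divide each transgene concentration by the geometric mean for reference genes that stay steady in drought. Give the bench to the lines with the highest values under drought. Also divide each line's drought value by its watered value, and report this retention beside the wilting scores.

Suppose retention falls further below one than replicate scatter explains. In a single line, suspect the insertion site and take another. Across independent lines, suspect the construct, and treat any failure to protect as inconclusive.

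Evidence for such losses is thin and comes from salt stress. Your pilot tells you whether these tomatoes are affected.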